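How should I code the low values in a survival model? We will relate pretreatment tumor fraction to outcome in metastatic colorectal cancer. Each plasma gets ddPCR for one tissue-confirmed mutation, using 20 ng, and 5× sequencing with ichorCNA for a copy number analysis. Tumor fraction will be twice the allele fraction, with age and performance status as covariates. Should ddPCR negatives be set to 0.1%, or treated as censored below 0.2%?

The familiar worry is too few input molecules, but 20 ng supplies about 6,000 copies, so the chance of sampling no mutant at a 0.1% allele fraction is only about exp(−6), or one in 400.

Both codings, though, transfer a detection limit from the thing assayed to a larger thing that it represents. A limit on one component bounds the total only if that component is reliably present and detected. Otherwise some large values get filed among the smallest.

Your component is a single mutation, and plasma lacking it can show considerable tumor signal across the genome. Heterogeneity and assay failure are candidate explanations, and how often true misses occur is uncertain. Placing such patients at the bottom of the scale could weaken the apparent link between burden and survival. Substituting ichorCNA values blindly won't fix this, since they sometimes flatten near 5%, even at 6× with low-purity settings, and elsewhere hit zero in samples that contain tumor DNA.

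Use neither blanket coding. First establish your own ichorCNA floor from healthy plasmas omitted from the reference panel and patient plasmas independently known to be low. Healthy ones alone may make it look too good. Put ddPCR negatives at or below that floor in an unquantifiable category, without asserting that they are under 0.2%. Treat negatives well above it as plausibly real, and check their profiles against tissue while blind to outcome. Where they agree, use the ichorCNA estimate, flag its source, and fit the model with and without those patients.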